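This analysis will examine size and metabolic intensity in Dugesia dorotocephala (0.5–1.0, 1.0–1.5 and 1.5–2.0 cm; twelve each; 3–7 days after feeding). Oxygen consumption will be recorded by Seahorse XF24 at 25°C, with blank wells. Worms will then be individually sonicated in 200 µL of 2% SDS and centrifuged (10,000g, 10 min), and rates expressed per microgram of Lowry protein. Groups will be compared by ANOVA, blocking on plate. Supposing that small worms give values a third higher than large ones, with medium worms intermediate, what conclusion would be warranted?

Provided the ANOVA supports the difference, we would conclude that metabolic intensity declines with size in D. dorotocephala, with the smallest worms consuming about a third more oxygen per unit protein than the largest. Large worms would still use more oxygen per animal, but consumption would rise less than proportionally with protein content. The intermediate values of medium worms would support a graded relationship, as expected from ordinary metabolic scaling.

Could the protein measurement create this pattern? Recovery from small worms would have to be about a quarter lower than from large ones. Planarians are soft-bodied and have no cuticle, so sonication in 2% SDS should dissolve nearly all their protein at any of these sizes. Each tube holds 4 mg of SDS, ample for the roughly one milligram of protein or less in a large worm, and the Lowry assay tolerates SDS. Any incomplete extraction would mainly affect large worms, inflating their rates and narrowing the difference. Extracted protein is therefore a sound measure of tissue amount for this comparison.

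All groups share the same temperature and feeding window, blanks correct for background oxygen changes, and blocking accounts for differences between plates. We will report each class mean in pmol O₂ per minute per microgram of protein, with confidence intervals and pairwise comparisons, as evidence that smaller worms have a higher protein-specific metabolic rate.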